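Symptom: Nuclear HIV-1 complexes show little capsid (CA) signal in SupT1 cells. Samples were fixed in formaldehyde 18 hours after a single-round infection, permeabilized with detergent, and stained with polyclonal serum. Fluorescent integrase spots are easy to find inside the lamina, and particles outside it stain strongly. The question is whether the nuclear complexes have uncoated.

Likely cause: CPSF6 bound to nuclear capsids keeps antibodies off, even polyclonal ones. Cytoplasmic particles lack this covering and cannot serve as a positive control.

Remedy: Start again with live cells. At 16 hours, add 15 µM PF74 at 37°C to compete CPSF6 away. Attach the cells to coated glass in the drug, and at 18 hours fix for 15 minutes in 4% formaldehyde. Wash, extract for 10 minutes in ice-cold methanol, rinse, block and stain. SupT1 and primary CD4+ T cells need both treatments, although HeLa derivatives need just one. Do not count on detergent as a substitute.

Verification: For each cell type, macrophages included, try no treatment, drug only, methanol only and the combination. Select spots by integrase, after confirming that it survives methanol. CPSF6 loss does not by itself show that CA is accessible.

Cautions: PF74 can breach capsids, uncover viral DNA and dislodge complexes from speckles, so study those properties in its absence. Reduce exposure to the minimum that works. Reports conflict on whether spots vanish, so tally them against a DMSO sample.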